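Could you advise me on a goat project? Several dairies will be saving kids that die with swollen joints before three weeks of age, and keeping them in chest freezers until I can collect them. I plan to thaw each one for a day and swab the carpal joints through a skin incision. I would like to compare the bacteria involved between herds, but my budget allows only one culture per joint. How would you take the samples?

Most people would scorch the skin with a burner and cut straight in. On thawed suckling piglets, that gives a mixture of organisms from about two swabs in every three, which would be a poor use of your single culture. With alcohol applied beforehand, the figure falls to a little under one in three. That benefit is known for piglets up to four weeks old, so use it as your starting point in kids without counting on the same numbers.

Clip the hair over the carpus, disinfect with 70% alcohol and flame for 2–4 seconds, with the bottle well out of the way. Then open the joint with a sterile blade and swab its synovial lining.

Log the fraction of mixed plates as you go. If it remains high, swab some prepared skin just before cutting to see whether anything survives there.

Bacteria on a plate do not by themselves show arthritis. Give every herd the same alcohol and flame preparation, and build your comparison on substantial pure growth from joints with lesions.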